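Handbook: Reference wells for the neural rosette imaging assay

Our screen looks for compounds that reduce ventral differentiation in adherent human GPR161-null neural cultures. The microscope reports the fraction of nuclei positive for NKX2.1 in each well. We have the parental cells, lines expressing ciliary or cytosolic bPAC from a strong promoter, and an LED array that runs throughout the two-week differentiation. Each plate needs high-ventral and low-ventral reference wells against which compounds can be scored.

It is tempting to use lit ciliary bPAC as the low reference and lit cytosolic bPAC as a neatly matched high reference. Both may come out low, leaving almost no assay window. In GPR161-null forebrain organoids, prolonged cAMP elevation suppresses ventralisation whether its source is either construct or forskolin. Regard the lit cytosolic line as dorsalised unless you have demonstrated specificity at your dose and duration.

1. Use parental cells as the high reference. Cyclase activity is the first guide to fate, so expect dark bPAC wells to be similar or somewhat lower, and both lit bPAC lines to be lowest.

2. Run a pilot with continuous 500 nM forskolin against vehicle. If raising cAMP everywhere restores dorsal fate, expect the cytosolic enzyme to do the same.

3. Confirm that the lines carry F198Y, and handle plates under 660 nm light. Check each dark line against the parent, because wild-type bPAC leaks enough to shift fate unlit.

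4. Set the array to 470 nm for 100 ms every two minutes. Pulses of 500 ms can harm viability. Include lit parental wells to reveal effects of illumination alone.

5. Subtract the lit ventral fraction from the dark fraction for each construct. Compare the two drops as a construct-by-light interaction with a confidence interval, since a ciliary response alone proves only sufficiency. If you need a cilium-specific reference, titrate light or expression downwards while measuring cAMP in both compartments.

6. Stain a sibling plate before committing compounds. Score NKX2.1 and NKX2.2 separately from PAX6, which need not move in the opposite direction. Include FOXA2 and GSX2, because the protocol does not guarantee the region.

The organoid evidence is limited, and adherent cultures may retain ciliary specificity. Use the pilot plate to measure the actual window, without assuming that either lit line reaches zero.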